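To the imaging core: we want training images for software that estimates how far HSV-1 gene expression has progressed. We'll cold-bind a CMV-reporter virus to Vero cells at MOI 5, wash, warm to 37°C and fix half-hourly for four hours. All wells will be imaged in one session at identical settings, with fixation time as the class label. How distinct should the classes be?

Imaging batch effects would be most people's worry, but a single session at fixed settings largely covers that. Your labels, however, assume that equal time since a trigger means equal progress. That fails whenever individuals move through the subsequent steps at their own pace.

Warming is your trigger, and the middle half of cells will turn on across almost an hour, about two of your classes. Expect neighbouring classes to overlap heavily, making sound software look poor.

Aligning entry, even into the nucleus, doesn't align HSV-1 expression, probably because much of the variability comes afterward. The most useful change is to take the cold-bound cells straight to 39°C and keep them there until fixation. Use MOI 20 too, since it shortens the lead of the earliest cells despite adding almost no infected ones. Some overlap will remain, and the reporter itself responds to heat, so stain a native viral protein in a pilot at both temperatures before collecting the full set.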